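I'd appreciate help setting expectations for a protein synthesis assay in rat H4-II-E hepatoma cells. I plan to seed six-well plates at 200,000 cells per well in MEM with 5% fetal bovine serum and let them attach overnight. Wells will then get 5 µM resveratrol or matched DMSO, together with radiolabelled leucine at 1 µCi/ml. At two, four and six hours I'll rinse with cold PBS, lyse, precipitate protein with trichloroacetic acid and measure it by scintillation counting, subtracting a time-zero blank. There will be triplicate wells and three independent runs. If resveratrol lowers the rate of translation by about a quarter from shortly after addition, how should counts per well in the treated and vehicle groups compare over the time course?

Your label first mixes with about 0.4 mM unlabelled leucine in MEM, or roughly 800 nmol in a 2 ml well. A few hundred thousand cells should incorporate only around 1 to 2 percent of that in six hours, as a rough estimate, so the supply will not run down. The intracellular pool equilibrates within minutes, and the large external supply limits dilution by leucine from protein breakdown. Some leucine is transaminated or oxidised, but those products and free leucine are mostly discarded with the rinses and acid supernatant.

Once in protein, label can leave through degradation or secretion, and hepatoma cells do export protein into the medium you discard. This may bend both curves slightly, but shared fractional losses cancel in the ratio. Resveratrol would have to change the retained share substantially to hide or mimic a 25 percent effect, and there is little reason to expect that here.

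Label could also leave in dead or detached cells during rinsing. Toxicity would need to remove about a quarter of the cells to account for your effect, which is unlikely at 5 µM for six hours in serum. Even complete growth arrest would change cell numbers only modestly in that time. A look at the monolayers and a protein measurement on the lysate would confirm comparable recovery.

You should therefore see blank-subtracted counts rise roughly linearly in both groups, with treated wells at about 75 percent of vehicle at each time. If vehicle reads 100, 200 and 300 in arbitrary units at two, four and six hours, expect about 75, 150 and 225 with resveratrol. The absolute gap widens while the ratio stays nearly constant, perhaps sitting slightly higher at two hours if onset takes a little while. Comparing the slopes within each run will give you the reduction in synthesis rate.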